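A yeast repair assay is meant to tell us how well cells mend DNA, by dividing colonies from a cut plasmid by colonies from a circular one. But circles carrying telomere repeats can fail in certain helicase mutants, probably because of those repeats, and a low control count flatters repair.

Now take immunology. Rapidly degrade an abundant protein, and cells can display more of its fragment, but also more of the carrier molecule holding it, probably because fragments were limiting. Divide by the carrier and you understate the gain. Each experiment has altered its own denominator.

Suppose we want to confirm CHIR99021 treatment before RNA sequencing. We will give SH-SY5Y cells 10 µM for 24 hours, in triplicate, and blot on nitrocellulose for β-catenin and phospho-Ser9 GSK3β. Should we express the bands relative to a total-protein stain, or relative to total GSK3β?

One candidate is the drug's own target, and a reference within the treatment's reach pushes the answer opposite to its own movement. Which way does ours move? You can't deduce that, but it is known to go down, like the yeast control. Both results would be inflated, and an unchanged phospho band would look increased.

So choose the stain. Under these conditions, CHIR99021 leaves cells with less GSK3β, besides inhibiting what remains. Divide each band, including total GSK3β, by the stain, and compare with matched vehicle. Pass the batch if β-catenin rises with comparable loading, and never insist that total GSK3β match.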